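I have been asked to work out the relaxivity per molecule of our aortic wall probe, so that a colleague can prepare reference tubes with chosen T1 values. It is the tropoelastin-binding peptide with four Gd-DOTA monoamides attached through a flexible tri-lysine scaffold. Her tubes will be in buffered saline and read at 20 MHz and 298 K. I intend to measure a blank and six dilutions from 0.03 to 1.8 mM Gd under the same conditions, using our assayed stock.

The four chelates are what matter here. Had she given me the same peptide with just one, I would distrust a straight-line fit. That version's r1 about doubles between 20 µM and 2 mM, very likely from the molecules associating, and a slope would exaggerate its effect in her weakest tubes. I would then have to divide the blank-corrected rate by concentration at each dilution and keep the answers separate.

The four-chelate construct holds a steady r1 per Gd in the buffer, field and temperature she will use. One value will serve for all her tubes within my range, and my planned series is fine as it stands.

I only need to keep the units straight. I will convert T1 in seconds to rates and regress them on mM Gd to get r1 per ion. Multiplying by four gives the value per molecule. For any target T1, she can then obtain the required Gd concentration from [1/T1(target) − 1/T1(buffer)]/r1, using the per-ion value. I will fit the usual line and send her both numbers, clearly labelled.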